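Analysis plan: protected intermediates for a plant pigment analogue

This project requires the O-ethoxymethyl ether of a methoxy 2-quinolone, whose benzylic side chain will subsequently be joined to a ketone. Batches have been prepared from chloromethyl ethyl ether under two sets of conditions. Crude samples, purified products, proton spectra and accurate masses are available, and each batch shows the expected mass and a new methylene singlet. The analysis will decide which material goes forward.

Accepting the cleanest batch as the O-ether could advance the N-isomer, which shares its mass and can show a similar singlet. With this chloride, silver carbonate can alkylate methoxy pyridones entirely on nitrogen, contrary to the usual rule.

We will therefore assign each product by its protecting-group methylene carbon. A signal near 91 ppm will indicate oxygen, and one at 71–78 ppm will indicate nitrogen. HMBC correlations to both carbons flanking nitrogen will confirm N-attachment. We will then integrate the crude spectra for isomer ratios.

If more O-ether is needed, we will first try dry DMF (0.3 M), diisopropylethylamine (2 equivalents) and the chloride (3 equivalents, handled as a volatile carcinogen) for 3 hours at room temperature, without silver. Solvent polarity will be adjusted first.

These conditions rest on little evidence, and quinolones may favour nitrogen even in DMF. N-protected pyridones can fail in ketone addition, whereas an N-protected quinolone may still react. Each assigned isomer will therefore undergo a small LDA-mediated addition, judged by adduct formation, since anion colour does not predict success.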